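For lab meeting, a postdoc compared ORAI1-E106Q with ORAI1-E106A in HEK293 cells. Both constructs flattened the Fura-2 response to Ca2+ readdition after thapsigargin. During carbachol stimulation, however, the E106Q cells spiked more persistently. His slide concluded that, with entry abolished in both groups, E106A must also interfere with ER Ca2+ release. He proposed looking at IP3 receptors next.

Unequal residual entry should be excluded first. Two flat add-backs can conceal different influxes, both below Fura-2's detection limit, and very little influx seems necessary to maintain spiking. In HEK293 cells, E106Q is the weaker inhibitor of oscillations, although it largely stops them in HSG salivary cells.

He should compare the mutants at similar expression against a true zero, such as ORAI triple knockouts, in the carbachol assay itself. All groups need 2 mM Ca2+ and a dose that makes most wild-type cells oscillate. He should then apply 5 µM Gd3+. If both mutants fall to the knockout level, leftover entry probably explains their difference, though this remains indirect evidence. Thapsigargin at the end of unblocked runs will relate spiking to maximal entry cell by cell.

The revised slide needs spike frequency and each coverslip's oscillating, plateau and nonresponding fractions, because lowering entry can move plateau cells into the oscillating class. Finally, he can test E106A cells in 1 mM Gd3+, which prevents entry and extrusion. Restored oscillations would argue against his release defect.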